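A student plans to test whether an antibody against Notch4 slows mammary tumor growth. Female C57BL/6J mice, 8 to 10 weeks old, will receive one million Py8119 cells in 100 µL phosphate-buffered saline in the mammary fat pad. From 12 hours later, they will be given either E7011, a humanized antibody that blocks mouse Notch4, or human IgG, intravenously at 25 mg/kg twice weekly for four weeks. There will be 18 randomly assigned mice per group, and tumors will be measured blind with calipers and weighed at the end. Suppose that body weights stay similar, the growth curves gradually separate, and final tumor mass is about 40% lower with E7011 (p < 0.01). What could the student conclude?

E7011 is a humanized antibody being given repeatedly to immunocompetent mice, so the animals may recognize it as foreign. Could that reaction slow the tumors without any contribution from Notch4 blockade?

To explain the result, the reaction would have to be considerably stronger with E7011 than with the control. Yet the control mice receive human IgG at the same dose, by the same route and on the same schedule, so both groups share the foreign-protein exposure. The most likely consequence of anti-human antibodies is also faster clearance of E7011, which would shrink its apparent benefit. Similar body weights argue against general illness restricting tumor growth. A nonspecific reaction is therefore an unlikely explanation for a 40% difference.

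The comparison itself is sound. Eighteen randomized mice per group give reasonable precision, blinding protects the caliper readings, and the final weights confirm the growth curves by a separate measurement.

The student can conclude that E7011 slows Py8119 mammary tumor growth relative to control IgG, reducing final mass by about 40% after four weeks at 25 mg/kg twice weekly. This supports a role for Notch4 in promoting tumor growth in this model. Because dosing began 12 hours after implantation, the finding describes treatment given while tumors establish and grow.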